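Sonication is meant to break E. coli open to give an extract that makes protein. Too much lowers the extract's activity, possibly by freeing nucleic acids and debris that interfere. A step can thus do its immediate job thoroughly while spoiling the product, which only a test of function reveals.

Bear this in mind when choosing among coating batches.

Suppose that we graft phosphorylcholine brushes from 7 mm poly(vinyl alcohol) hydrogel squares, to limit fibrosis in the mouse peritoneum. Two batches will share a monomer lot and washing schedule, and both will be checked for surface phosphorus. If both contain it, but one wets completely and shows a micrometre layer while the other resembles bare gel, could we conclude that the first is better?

This ranking rewards how far the step went, which misleads once the optimum is passed. Growth corresponds to sonic energy and tissue tolerance to extract activity, so we risk keeping the overprocessed batch.

The second is the better candidate. Micrometre brushes can cause far more fibrosis than no coating, probably through roughness. Smooth ones of about ten units can prevent encapsulation while leaving wetting almost unchanged.

1. Graft with 500 mM monomer and 50 mM sacrificial initiator.
2. Confirm phosphorus, and expect no distinct layer in cross-section.
3. Measure coated and bare gels with identical profilometer settings. Remake roughened batches with more free initiator.
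4. Implant the smooth batch, and compare its capsules with those of bare controls.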